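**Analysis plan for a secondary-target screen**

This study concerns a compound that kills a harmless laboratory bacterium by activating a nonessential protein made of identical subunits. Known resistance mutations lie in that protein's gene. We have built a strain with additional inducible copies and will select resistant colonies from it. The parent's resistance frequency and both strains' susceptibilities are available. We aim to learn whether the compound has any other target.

Estimate each locus's share of target protein during drug exposure, comparing both strains with and without inducer and drug. Gene counts mislead when the drug induces the native copy far above the additions.

Predict colonies as cells plated times the parental frequency, without multiplying frequencies across copies. Commonplace missense defects in assembly can sequester wild-type subunits, leaving the frequency unchanged. Since precedent is thin, verify this in a pilot.

Provisionally assign strong resistance to the most expressed locus and partial resistance to weaker loci. Sequence each separately before proposing another target.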